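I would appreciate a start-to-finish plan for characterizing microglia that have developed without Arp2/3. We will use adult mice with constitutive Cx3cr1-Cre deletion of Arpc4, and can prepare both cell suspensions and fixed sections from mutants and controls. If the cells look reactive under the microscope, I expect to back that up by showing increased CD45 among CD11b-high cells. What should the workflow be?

Microglia in these adult mutants become reactive while remaining CD45-low, and they form two populations, one high and one markedly low for CD11b. Selecting CD11b-high cells therefore loses a whole population. Reactive morphology is also no reason to predict more CD45 in this line, although a small increase is not ruled out.

1. Prepare a few mutants and their littermates together, including Cre-only controls. Shared staining and instrument settings let you compare intensities directly.

2. Start with a broad gate, which is the choice that matters most. Accept live, single CD45-positive cells, then exclude CD3, CD19, Ly6C and Ly6G to remove T cells, B cells, monocytes and neutrophils. Do not require the microglial markers P2RY12 or TMEM119, since these decline too.

3. Display every CD11b intensity and compare CD45 across genotypes. Your first try for defining background should be the complete panel minus the CD11b antibody.

4. Set the final gates from those plots. Where a CMD-free look at the controls confirms that the dim population is confined to mutants, report both populations' shares and marker intensities for each animal. If there is no dim population and the conventional gate contains the mutant cells, retain it. Should CD45 rise, extend the gate and check what the brighter cells are.

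5. In sections from both genotypes, validate the microglial marker IBA1 against the nuclear marker PU.1. Then score CD11b within IBA1-positive cells. Expect most of them to lack detectable CD11b in mutants. If IBA1 proves unreliable, first try scoring PU.1-positive cells within the brain tissue proper.

6. Report section and flow proportions separately, as they need not agree.

The dim cells could be changed microglia or macrophages from the blood or brain borders, and the broad gate is useful in either case. Name them by their staining, and make the two populations' shares your main flow readout.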